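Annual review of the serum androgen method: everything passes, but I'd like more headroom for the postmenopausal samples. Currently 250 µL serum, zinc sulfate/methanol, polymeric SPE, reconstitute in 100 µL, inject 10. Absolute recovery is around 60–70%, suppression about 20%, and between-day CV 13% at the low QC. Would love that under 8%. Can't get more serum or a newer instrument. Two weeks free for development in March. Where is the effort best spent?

Spend it first on getting more extract onto the column, since you inject only a tenth. Reconstituting in 50 µL and injecting 20 gives up to four times the signal, whereas perfect recovery would give about 1.5 times and eliminating suppression only 1.25. Use low-volume inserts, keep the solvent near starting gradient strength, and check that signal to noise and ion ratios hold, because matrix load rises too.

Before changing anything, compare ten injections of pooled low extract with ten separate extractions. Poor injection precision means more signal should help. If only the extractions scatter, work on internal standard addition and equilibration, ideally with carbon-13 standards. If both are tight, the 13% arises between days, so add low calibrators, check 1/x² weighting and freeze single-use calibrator sets.

Use the rest of week one on whichever that identifies. If signal still limits you, try about 0.2 mM ammonium fluoride in place of the acid additive, which often helps testosterone and androstenedione, then retune the source and dwell times. For a smaller gain, proteinase K before precipitation (about 0.4 mg/mL with 5 mM calcium chloride, 15 minutes at 37 °C) may free steroid otherwise lost with the pellet, which you can check from raw areas in a native pool with and without it. I'd replace the extraction only if the larger injection worsens suppression, in which case supported liquid extraction is a good option.

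Keep week two for five replicates on each of five days, with fresh calibration daily and a real postmenopausal pool. Start saving leftover serum for that now.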